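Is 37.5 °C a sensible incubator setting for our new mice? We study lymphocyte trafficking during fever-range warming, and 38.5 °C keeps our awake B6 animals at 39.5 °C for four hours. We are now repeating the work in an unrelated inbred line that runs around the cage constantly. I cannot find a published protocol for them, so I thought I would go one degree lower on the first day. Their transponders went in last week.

A warmed mouse settles at the air temperature plus a gap, and that gap can vary severalfold with strain. For a body temperature of 39.5 °C, it is around 1 °C in C57BL/6J but 6 °C in C58/J. The latter therefore needs an incubator at 33.5 °C and goes over 40 °C at your B6 setting. One degree is too small a margin for differences that large.

Begin near 33.5 °C with two or three animals. Scan them at five-minute intervals until they settle, and afterwards no more than twenty minutes apart. If they settle short of target, go up 0.5–1 °C and wait again. Come down when the warmest nears 40 °C. Arrange with your vet to remove and cool any mouse at 40.5 °C or in distress. Keep the setting that holds each individual between 39 and 40 °C for the full session.

Resting readings offer no shortcut, since C58/J actually starts cooler than B6. Your line's restlessness is another reason for caution, although nobody has established that activity causes the overshoot. Only your pilot can tell you what these mice need.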